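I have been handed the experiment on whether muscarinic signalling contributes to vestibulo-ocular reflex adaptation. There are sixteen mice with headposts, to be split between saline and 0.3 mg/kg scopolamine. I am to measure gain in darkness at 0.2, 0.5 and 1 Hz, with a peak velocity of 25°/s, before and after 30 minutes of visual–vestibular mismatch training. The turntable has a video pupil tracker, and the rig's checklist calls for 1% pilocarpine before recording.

The injection will reach the iris too. Scopolamine blocks the sphincter's muscarinic receptors, so I should expect dilation within minutes, lasting the whole session. Pilocarpine depends on those same receptors. A stronger drop or carbachol would face the same obstacle and add systemic risk.

I therefore need to reduce the dilator's pull. Brimonidine does that by lowering noradrenaline release, so I will use brimonidine 0.2%/timolol 0.5% alongside pilocarpine. Every mouse gets both at every session, baselines and saline included, or I will be unable to separate the injection from the drops.

First comes a pilot in the dark under scopolamine. I will put 1–2 μL of brimonidine/timolol on the recorded eye when I inject, wait five minutes, and apply a similar volume of our pilocarpine, removing the overflow both times. Recording can begin about 15 minutes after that. These amounts and intervals are only a starting guess. I want the least that keeps the pupil trackable through the final test, which should end within 90 minutes of injection. Since the case for the combination is experience without comparative pupil measurements, I will also film some pupils with pilocarpine only.

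Matched drops may still leave unequal pupils, so I will record diameters and correct the calibration accordingly. Brimonidine could make the mice drowsy and lower their gain, while timolol could slow the heart. I will follow temperature and alertness, and check the combination against plain pilocarpine in saline mice.

Gain is eye amplitude divided by table amplitude. Controls should fall somewhere around 0.5 to 0.9. Scopolamine may roughly halve that, with more loss at the lowest frequency, so a small gain alone is no reason to discard a recording. Retesting can itself cost about a tenth, which means both groups must follow the same clock before I call any change learning.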